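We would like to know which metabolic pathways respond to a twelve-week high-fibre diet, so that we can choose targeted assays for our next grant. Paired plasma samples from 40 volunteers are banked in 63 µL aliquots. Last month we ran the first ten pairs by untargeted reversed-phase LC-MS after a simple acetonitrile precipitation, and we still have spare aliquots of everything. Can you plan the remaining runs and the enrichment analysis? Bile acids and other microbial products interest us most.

Your pathway ranking will depend on what survives extraction, so start there. Many bile acids travel on albumin, and plain precipitation may discard part of such bound material, making a responsive pathway look quiet. Acidifying beforehand can boost signal in both polarities, although protein release remains a hypothesis and the precision benefit is mostly in positive mode.

Stir 7 µL of 10% aqueous formic acid into each 63 µL aliquot to reach the necessary 1%; do not use less. After a short, fixed wait on ice, vortex with 280 µL of cold acetonitrile, chill and spin. Include blanks and pooled controls.

Gains for your particular compounds are not established. Try five or more pool replicates per preparation, and switch if intensity and repeatability improve without harming your targets. Watch tryptophan, which can drop.

If you switch, re-extract the first ten pairs from spare plasma. Adding acid to the old extracts will not repair them, and merging the two preparations would distort the ranking. Then test paired changes, confirm identities, and run enrichment against only the metabolites you reliably measured.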